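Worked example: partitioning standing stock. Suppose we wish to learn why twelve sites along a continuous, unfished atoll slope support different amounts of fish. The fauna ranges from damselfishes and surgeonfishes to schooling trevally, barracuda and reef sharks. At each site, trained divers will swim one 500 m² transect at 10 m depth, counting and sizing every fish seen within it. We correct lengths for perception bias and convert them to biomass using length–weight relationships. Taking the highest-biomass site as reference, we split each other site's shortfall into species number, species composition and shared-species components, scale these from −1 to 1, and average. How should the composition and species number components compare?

Let's start with what the components measure. Species number asks how much biomass we would lose if the missing species were ordinary contributors. Composition captures how far they are heavier or lighter than that, and the shared component covers changes in species present at both sites. Along one continuous slope at one depth, we expect fairly similar species counts, so the net effect of species number should be modest.

Now we ask how a site becomes the reference. As a rough illustration, resident fish at 100 to 200 g/m² give us 50 to 100 kg per transect. Three 20 kg sharks add 60 kg, and a hundred 3 kg trevally add 300 kg. These animals range far beyond 500 m², and on an unfished reef we have a good chance of meeting such a group in twelve swims. One encounter can outweigh the real differences among sites, so our reference will probably be whichever transect had the biggest visitors. Correcting lengths does nothing about that.

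We then compare every other site with that lucky transect. Wherever the visitors were not recorded, they appear as a few lost species of exceptional biomass, which is exactly what the composition term measures. Averaging cannot cancel this, because all eleven comparisons share the reference, and scaling preserves the imbalance. Where a few individuals of the same species were seen, the excess moves into the shared component instead.

So we should expect composition to be strongly negative and considerably larger in magnitude than species number, but largely as a product of chance encounters and choosing the maximum. We could get that result from twelve ecologically identical sites. To learn what the sites support, we need repeat surveys to see whether the reference keeps its rank, and we should rerun the partition without sharks and roving schools.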